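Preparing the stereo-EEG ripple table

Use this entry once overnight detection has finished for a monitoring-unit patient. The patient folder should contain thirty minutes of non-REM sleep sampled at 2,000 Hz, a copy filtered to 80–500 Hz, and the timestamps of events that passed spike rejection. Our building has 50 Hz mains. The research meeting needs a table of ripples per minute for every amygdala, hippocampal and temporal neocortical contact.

1. Load one unfiltered second around each timestamp. Strong, short gamma bursts leak into the filtered copy, which no longer shows their true peaks.
2. Take the Stockwell power spectrum when the filtered envelope is highest, because this captures the burst at its strongest.
3. Find the distinct peak within 60–500 Hz. An 80 Hz floor would force slower events into the ripple column.
4. Enter peaks below 80 Hz in a separate gamma column. Spike rejection leaves these real oscillations in, and they can account for around one detection in five, varying by patient.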